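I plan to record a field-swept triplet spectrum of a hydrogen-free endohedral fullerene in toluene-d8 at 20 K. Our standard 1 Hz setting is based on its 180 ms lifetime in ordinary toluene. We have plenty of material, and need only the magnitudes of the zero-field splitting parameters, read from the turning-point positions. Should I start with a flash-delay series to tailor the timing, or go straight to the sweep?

You are reusing the timing for a slow decay in a new matrix, where a small change in losses to the surroundings can be a sizeable part of the summed rate. Indeed, deuterated toluene may well lengthen your lifetime by about a third. Survival between flashes would then rise from about 0.4% to 1.6%, slightly altering the intensities.

For that to mislead you, your answer would have to depend on populations or kinetics. Turning-point fields depend on the spacing of the energy levels, and a leftover triplet resonates at the same fields as a fresh one.

Go straight to the sweep at 1 Hz. Cover both outer edges, average until the turning points are clear, and extract |D| and |E| as usual.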